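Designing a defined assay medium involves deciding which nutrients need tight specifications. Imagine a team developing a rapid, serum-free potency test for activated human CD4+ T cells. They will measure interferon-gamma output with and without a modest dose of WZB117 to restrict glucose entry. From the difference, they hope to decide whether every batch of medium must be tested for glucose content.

Taken at face value, lower output could produce a glucose specification for what is really a respiratory effect. In this kind of assay, WZB117 curbs respiration at only 1 µM, although full glycolytic inhibition requires 100 µM. Laboratories differ on this, so check locally. Compare a range of doses with vehicle, following acidification and oxygen consumption before and after supplying glucose. If oxygen consumption drops, or moves at all before glucose arrives, the drug alone cannot justify the specification. Try withdrawing and restoring glucose before writing it.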